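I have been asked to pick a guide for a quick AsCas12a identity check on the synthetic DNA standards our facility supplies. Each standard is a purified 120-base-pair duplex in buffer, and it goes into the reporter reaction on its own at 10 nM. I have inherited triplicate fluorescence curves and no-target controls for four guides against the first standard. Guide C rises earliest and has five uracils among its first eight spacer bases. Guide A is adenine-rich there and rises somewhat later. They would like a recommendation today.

Do those uracils count against C? They would if the enzyme had to search through a large excess of unrelated double-stranded DNA. There, sites with a PAM and a matching seed waste its time, and uracil-rich seeds tend to be delayed most, while purine-rich, low-GC seeds hold up best. I would then favor A on paper and compare the two with that DNA present.

But what is actually in our tube? The standard goes in alone, so the only duplex DNA is the target. There is no background to search, and the curves I have were collected under the conditions of use. I have no reason to overrule them or to arrange an extra experiment with carrier DNA.

I will subtract the no-target traces, read off the time to half plateau for each replicate, and confirm that C's lead exceeds the scatter. I will also check that its blank stays low and that its spacer does not match our other standards. If those checks hold, I will recommend C this afternoon.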